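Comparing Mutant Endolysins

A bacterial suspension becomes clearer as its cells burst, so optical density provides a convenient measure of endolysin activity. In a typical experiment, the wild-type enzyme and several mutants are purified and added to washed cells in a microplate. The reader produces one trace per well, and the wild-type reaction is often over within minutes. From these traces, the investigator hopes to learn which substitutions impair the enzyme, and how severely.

Let the slowest mutant determine the duration. An impaired enzyme may show little effect for over an hour, then lyse cells quickly and ultimately kill about as well as wild type. Early slopes would label it inactive.

Record equal doses and enzyme-free controls for three hours or more. Because that figure has limited support, confirm that the curves reach their lower plateaus. After correcting for control decay, draw a tangent at each curve's steepest point. Report its steepness as the maximal rate and, separately, the time at which it crosses the starting plateau as the lag.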